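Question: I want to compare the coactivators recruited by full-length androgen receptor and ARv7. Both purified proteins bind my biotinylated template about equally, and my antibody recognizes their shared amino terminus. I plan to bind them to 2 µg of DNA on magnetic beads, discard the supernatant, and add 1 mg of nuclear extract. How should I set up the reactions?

Best answer: Most people would worry about unequal detection of the isoforms, but your shared epitope covers that.

The open choice is how heavily to load, and pushing any preparative step can cost more through side effects than it gains. People isolating nuclei from frozen shrimp digestive gland meet this: thawing already frees the nuclei, and detergent probably attacks them, so an overdone extraction looks like an insufficient one.

Your equivalent would be a faint coactivator band from too much ARv7, which you might take for poor recruitment. Receptor escaping into the extract could compete with the beads, though the cause is unsettled.

Adding factor can lower recovery even when DNA capacity isn't reached and the supernatant is discarded, and equal DNA binding doesn't imply equal optima. Fix your volumes, times and washes, then run each isoform from 0.06 to 4 µg in doublings, with agonist where needed and a no-factor tube. Blot for a known coactivator of both. Use the smallest amount of each that gives nearly its best signal, even if they differ several-fold, and confirm with a second coactivator.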